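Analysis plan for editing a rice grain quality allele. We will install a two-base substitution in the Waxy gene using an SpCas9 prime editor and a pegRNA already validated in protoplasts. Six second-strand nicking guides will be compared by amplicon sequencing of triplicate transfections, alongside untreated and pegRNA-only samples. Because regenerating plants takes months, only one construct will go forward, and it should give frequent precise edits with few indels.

Indels increase when both strands are nicked together, so guides that recognize only edited DNA (PE3b) tend to be cleaner. An NGG-only search often finds none, yet weak recognition of NAG can suffice. We will therefore scan the edited sequence, opposite the pegRNA protospacer, for NGG and NAG targets whose protospacer or PAM depends on the substitution. These take priority, and ordinary NGG guides fill the leftover places. Because NAG activity is poorly established, any winner must outperform the pegRNA alone. Among those below our indel ceiling, the highest edit-to-indel ratio advances.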